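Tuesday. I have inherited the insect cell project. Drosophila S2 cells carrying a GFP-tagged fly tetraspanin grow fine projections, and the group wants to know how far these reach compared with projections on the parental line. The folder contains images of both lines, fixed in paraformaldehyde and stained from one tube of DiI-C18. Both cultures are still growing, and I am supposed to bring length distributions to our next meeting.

What marks the end of a projection in these pictures? If the tetraspanin makes very thin tubules, DiI may stop short of their tips or miss them altogether. Using one tube of dye would not protect me, because mainly the expressing line would have structures that stain badly. I would underestimate its reach.

The evidence for poor filling is qualitative and limited to one protein, so I should check ours. I will trace each channel independently, then divide DiI counts by GFP counts and matched DiI lengths by GFP lengths. A shortfall beyond my retracing error rules DiI out.

For the actual comparison, I will trace GFP. That means replacing the parental control with cells carrying GFP on a surface membrane protein that makes no tubules. My fallback is red tags in both lines plus NBD-C6-sphingomyelin, which fills tubules better.

Fixative could also have shortened or removed projections. I will record GFP counts and lengths in both lines alive, then fixed. If either drops, my distributions must come from live cells.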